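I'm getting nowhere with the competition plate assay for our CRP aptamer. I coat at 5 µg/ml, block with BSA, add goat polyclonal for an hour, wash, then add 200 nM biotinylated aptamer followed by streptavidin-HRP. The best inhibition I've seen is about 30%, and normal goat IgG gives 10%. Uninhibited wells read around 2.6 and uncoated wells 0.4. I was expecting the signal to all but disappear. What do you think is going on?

Most likely your conditions are hiding the competition. A heavy coat and 200 nM aptamer favour binding, and at 2.6 the readout may be near saturation. Still, even a good polyclonal need not abolish the signal. I would consider these causes in order:

1. The assay is saturated. Coat at 0.5 to 1 µg/ml, titrate the aptamer from 1 to 200 nM, and compete at the concentration giving half-maximal binding. Develop to an absorbance of about 1.
2. Too little antibody is occupying the site. Titrate it from 1 to 200 µg/ml, skip the wash, and add aptamer for 20 to 30 minutes with antibody still present. Use affinity-purified antibody if possible, since most of a total IgG preparation is irrelevant, and match the normal IgG concentration.
3. Some signal is nonspecific. Your 0.4 background is high, although subtracting it only raises inhibition to about 35%. Add 0.05% Tween 20 and 0.1 mg/ml salmon sperm DNA, and include scrambled-aptamer and no-aptamer wells to distinguish sticky DNA from sticky conjugate.
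4. The two reagents recognise different sites or forms of CRP. Adsorption to plastic can disrupt the pentamer and expose surfaces that an antibody against native CRP covers poorly. Capturing CRP through an antibody or phosphorylcholine-BSA preserves it better. The latter needs about 2 mM calcium, so use Tris or HEPES buffer.

One plate should sort these out. Run the antibody titration with the lower coat and aptamer concentrations, alongside wells containing a 100-fold excess of unlabelled aptamer and wells where the aptamer was preincubated with about 50 µg/ml soluble CRP.

If antibody inhibition climbs, the conditions were responsible. If unlabelled aptamer and soluble CRP both compete while the antibody plateaus, the sites probably differ and your aptamer is fine. In that case, use soluble CRP competition, with an unrelated protein control, as your specificity evidence. If only unlabelled aptamer competes, suspect a preference for plastic-altered CRP and confirm binding to captured protein before going further.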